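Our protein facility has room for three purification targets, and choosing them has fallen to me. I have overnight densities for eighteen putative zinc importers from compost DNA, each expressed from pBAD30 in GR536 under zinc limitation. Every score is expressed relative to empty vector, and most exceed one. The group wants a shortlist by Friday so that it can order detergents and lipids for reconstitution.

Every score depends on the same denominator, and I don't trust it yet. Empty pBAD30 promotes lysis in this host, which carries prophage ϕ80. Interrupting the cloning site can reduce the damage, so a useless insert could score above one. Changing the denominator won't reorder the list, but it could reveal that nothing on it deserves months of purification.

First, I'll regrow the candidates beside plasmid-free GR536, empty vector and a non-transporter insert, adding inactive variants where feasible. This is the deciding comparison. If everything except empty vector grows alike, the screen has supplied no targets.

Second, I'll collect OD600 at six-minute intervals and examine the region below about 0.25 on a linear scale. Overnight values can't show a culture that lysed and recovered. I'll include zinc-replete wells, since a dip there would argue against starvation.

Third, I'll spin down samples from around the dip and spot tenfold supernatant dilutions on sensitive soft-agar lawns. The titre per millilitre is plaques × fold dilution / millilitres spotted. No plaques on a matched ΔfhuA lawn would support ϕ80, and sequencing can confirm it in our stock. I need viable counts alongside, because cultures can release plenty of phage while looking healthy. Titres cannot be converted into corrections for the old densities.

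Fourth, if the baseline is faulty, I'll excise the FRT-flanked resistance cassettes with FLP and use a cloning-site-deleted vector. That leaves the prophage in place, so the new control must match plasmid-free growth without an early collapse.

Finally, I'll rank only candidates that beat validated controls specifically under zinc limitation. Evidence that unrelated inserts relieve lysis rests on a single insert, so I can't assume equal relief across clones. Each finalist should also beat its own inactive variant, and uptake measurements must then establish transport. I'll ask the group to hold Friday's order.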